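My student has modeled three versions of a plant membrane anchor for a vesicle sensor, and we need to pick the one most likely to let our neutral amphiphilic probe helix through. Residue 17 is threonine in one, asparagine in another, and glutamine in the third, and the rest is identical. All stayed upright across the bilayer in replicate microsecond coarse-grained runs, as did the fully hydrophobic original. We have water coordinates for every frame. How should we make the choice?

Count the water around each anchor and favor the wettest. Use beads up to 2.5 nm from the helix in the bilayer plane and up to 2.0 nm either side of the center. Take the time average, subtract the value for the hydrophobic original, and check that the winner's lead exceeds the replica error. If residue 17 lies off-center, inspect its leaflet separately too.

I would distrust this ordering if you had moved the polar residue up and down the helix. A residue close to the midplane can lower the barrier by depleting tails with little hydration, so comparisons across depths need a central tail count. All three of your versions change the same site, so that concern doesn't apply and the ordinary water comparison is suitable.

Experience with these indirect measures varies between labs, so confirm the pick before building the sensor. With each anchor present, calculate the probe's free energy when spanning the membrane relative to lying on its surface. The lowest value should belong to your chosen anchor.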